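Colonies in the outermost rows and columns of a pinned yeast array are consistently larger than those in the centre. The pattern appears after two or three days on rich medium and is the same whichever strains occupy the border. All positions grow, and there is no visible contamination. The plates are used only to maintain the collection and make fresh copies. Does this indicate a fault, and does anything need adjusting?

No, this is the normal edge effect, and nothing needs adjusting. Border colonies have fewer neighbours competing for nutrients, so they grow larger whichever strains are there. It does no harm to plates used for maintenance and copying.

Carry on with your usual routine, copying before the outer colonies get large enough to touch. If you later use colony size to measure fitness, fill the outer rows and columns with a control strain or correct for position in the analysis.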